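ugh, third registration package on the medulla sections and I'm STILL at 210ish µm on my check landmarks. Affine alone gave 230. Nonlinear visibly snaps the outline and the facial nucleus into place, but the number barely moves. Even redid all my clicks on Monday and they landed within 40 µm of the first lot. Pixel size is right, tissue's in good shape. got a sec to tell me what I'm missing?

My bet is the check landmarks: repeating within 40 µm shows you're consistent, but you could be consistently picking the wrong spot or section. Reslice the atlas at your angle and spacing, apply known warps, then click that stack blind and register it as usual. Score your clicks and the registration separately against the truth, though simulation flatters the software. If your clicks alone miss by about 200 µm, you've probably hit the check's limit. Report both beside your 210, without subtracting, and stop switching packages.

Also plot your real signed errors per landmark along each axis.

1. If particular landmarks always miss the same way, suspect their definitions, especially on structures running lengthwise. Have a colleague place them blind in both images, and replace ambiguous ones with crisp features like the facial nucleus's caudal pole.
2. If rostrocaudal errors share an offset or gradient, suspect section level or tilt, which 2D warping can't fix. Reset both for the medulla alone.
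3. If individual errors barely change even where tissue visibly moves, check that your points actually receive the nonlinear transform.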